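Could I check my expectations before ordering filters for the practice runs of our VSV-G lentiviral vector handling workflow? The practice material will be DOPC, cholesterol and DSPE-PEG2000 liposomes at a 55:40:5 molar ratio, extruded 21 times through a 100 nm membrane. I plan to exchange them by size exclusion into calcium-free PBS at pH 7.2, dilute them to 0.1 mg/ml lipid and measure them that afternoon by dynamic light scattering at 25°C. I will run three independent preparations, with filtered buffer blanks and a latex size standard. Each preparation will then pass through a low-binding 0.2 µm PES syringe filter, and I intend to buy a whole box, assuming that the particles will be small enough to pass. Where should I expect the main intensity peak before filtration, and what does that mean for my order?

Twenty-one passes through a 100 nm membrane should give you a narrow population somewhat larger than the nominal pore. DOPC with cholesterol is fluid at room temperature, so vesicles deform on the way through. Light scattering also favors the larger ones and counts the PEG layer, which adds several nanometers to the diameter. Together, those put the likely intensity peak at about 110 to 140 nm, with a polydispersity index around 0.1 or below.

Now, could the particles you measure have changed since they left the extruder? They will have crossed a column, entered a new buffer and waited a few hours. The column may cost you some lipid, but it has little reason to enlarge vesicles. An osmotic mismatch could shrink or swell them slightly, though nowhere near enough to reach 200 nm. Aggregation would matter more, but 5% PEG lipid keeps the surfaces apart, there is no calcium to bridge them, and the suspension is dilute and fresh. That PEG fraction is also low enough that I would not expect a substantial micelle population.

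The measurement itself looks fine too. At 0.1 mg/ml, vesicles this size should scatter adequately without appreciable multiple scattering. Your blanks will expose dust, the latex will expose an instrument problem, and three preparations will show whether one extrusion went badly, for example through a torn membrane.

As for the filter, its pores form a tortuous network rather than the straight channels of your extrusion membrane, but soft, PEG-coated vesicles well below its rating should get through low-binding PES readily. You may lose a little to the liquid held in the housing. Real VSV-G vector carries surface proteins and comes with cell debris, so it can stick and clog where these liposomes will not. That would matter if you were predicting recovered titer, but you are buying filters to rehearse the handling.

So expect a single main peak near 120 to 130 nm. I am quite confident it will sit comfortably below 200 nm, and you can go ahead and order the box.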